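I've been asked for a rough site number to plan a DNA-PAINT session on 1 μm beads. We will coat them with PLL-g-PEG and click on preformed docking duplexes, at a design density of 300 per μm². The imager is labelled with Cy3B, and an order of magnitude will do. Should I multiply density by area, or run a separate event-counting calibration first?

Multiplying means trusting that the sites I intend to install will be there for a probe to use. That can go badly wrong. Streptavidin beads saturated with biotinylated linker and hybridized afterwards can show hundreds of sites, a thousandth of nominal, perhaps because crowding obstructs one of the binding steps. For those I would count events across the whole bead and invert a kinetic simulation.

Our duplexes, though, are formed beforehand and clicked onto PLL-g-PEG, a preparation that gives roughly the expected counts. The evidence is limited, but adequate for a planning figure. I'll multiply: a 1 μm sphere has about 3.1 μm² of surface, which gives roughly 900 sites per bead, and I'll plan the session around that.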